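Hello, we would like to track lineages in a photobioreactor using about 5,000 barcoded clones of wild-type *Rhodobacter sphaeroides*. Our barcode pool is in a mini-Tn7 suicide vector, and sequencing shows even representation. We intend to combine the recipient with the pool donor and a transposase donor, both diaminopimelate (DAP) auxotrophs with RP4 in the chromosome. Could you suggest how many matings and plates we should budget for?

Budget for changing the recipient first. Your proposed cross can return zero colonies in this organism, so multiplying plates may achieve nothing.

1. Install a replicating pBBR1 plasmid that expresses tnsABCD constitutively, and keep it selected while growing the recipient. Having transposase ready before the transposon arrives improves yield substantially, which matters most for a library.
2. Add a DAP-requiring pEVS104 helper strain. It aids recovery even with RP4 donors like yours.
3. Pilot with 1 mL recipient and 400 µL each of pool donor and helper, washed and at OD600 3. Pellet, mate on DAP agar at 30°C for four hours or overnight, and select on DAP-free Sistrom's medium.
4. Calculate frequency as resistant CFU over total recipient CFU. Divide your colony target by that frequency to find how many recipients to plate. Published support is sparse, so trust your pilot.
5. Cure by unselected growth and screen for marker loss. Only about a third lose the plasmid in a day, so collect extra clones.

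Check junctions by PCR and resequence the barcodes after curing.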